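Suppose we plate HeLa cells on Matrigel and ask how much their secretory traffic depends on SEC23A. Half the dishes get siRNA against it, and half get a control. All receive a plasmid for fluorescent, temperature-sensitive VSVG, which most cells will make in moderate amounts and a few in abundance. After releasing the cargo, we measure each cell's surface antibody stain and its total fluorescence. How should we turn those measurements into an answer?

You will want to average everything, but that mostly describes the least affected cells. Moderate expressers lose about a tenth of their transport, while bright ones lose nearly a third. The evidence for those sizes is thin, so measure your own.

Keep the bright cells, with staining and detector unsaturated. Subtract backgrounds and divide surface by total signal, cell by cell. Now bin by total fluorescence, using identical boundaries for both treatments, and compare knockdown with control within bins across repeats. Only a flat effect would justify pooling. Here, plan to report each expression range separately.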